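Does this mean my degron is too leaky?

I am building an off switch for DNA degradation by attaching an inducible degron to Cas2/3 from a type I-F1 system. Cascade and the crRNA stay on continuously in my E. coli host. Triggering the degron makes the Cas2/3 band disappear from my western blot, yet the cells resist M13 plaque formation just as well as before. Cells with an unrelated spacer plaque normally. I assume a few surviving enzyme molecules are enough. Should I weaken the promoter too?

Your switch may already work. Type I-F1 Cascade can suppress M13 without any Cas2/3, in which case no promoter change will restore plaques. The unrelated spacer misses this because it also prevents Cascade from binding.

This behaviour is known from one system in E. coli, so test yours by omitting the Cas2/3 gene while keeping Cascade and the targeting crRNA. If resistance is unchanged, your plaques offer no evidence of surviving enzyme.

Then assess the switch by transformation. Use four conditions: degron triggered, degron untriggered, untagged Cas2/3 and Cascade only. Introduce a multicopy plasmid containing the PAM and fully matched protospacer into each, with a non-target plasmid in parallel. Plate serial dilutions, maintaining the appropriate induction and selection for all plasmids. Divide non-target by target colonies per microgram, and do at least three independent runs.

Expect some interference even from a perfect off state, because Cascade has a partial effect on plasmids too. Provided the untagged and Cascade-only controls separate well beyond the noise, success means that triggering the degron brings interference down from near the untagged level to the Cascade-only level.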